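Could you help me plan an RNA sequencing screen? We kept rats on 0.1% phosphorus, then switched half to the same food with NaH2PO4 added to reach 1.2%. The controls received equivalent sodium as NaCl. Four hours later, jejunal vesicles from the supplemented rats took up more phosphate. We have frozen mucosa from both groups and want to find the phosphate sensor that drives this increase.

Establish that phosphate drives the increase before sequencing. Your supplement also delivers roughly 280 mmol of acid per kilogram, which NaCl does not reproduce, so your candidates could be responding to acid.

Repeat the switch with three diets: low phosphate, your current formulation, and high phosphate matched to the base in pH. For pH 7.2, start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Measure all diets in identical water slurries, and adjust the blend and base until they agree. Balance sodium and potassium, since the blend supplies nearly 2% potassium. Check urine pH and blood bicarbonate, keep feeding and sampling times identical, and record phosphorus eaten.

Confirm that renal uptake falls and urinary phosphate rises, then measure jejunal uptake. If both supplemented diets raise it, screen the matched group. If only the original does, your frozen tissue reflects an effect of that formulation.

The rise may disappear with matching, but the evidence is thin, laboratories disagree, and acidity is an unproven cause. This comparison checks it in your rats.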